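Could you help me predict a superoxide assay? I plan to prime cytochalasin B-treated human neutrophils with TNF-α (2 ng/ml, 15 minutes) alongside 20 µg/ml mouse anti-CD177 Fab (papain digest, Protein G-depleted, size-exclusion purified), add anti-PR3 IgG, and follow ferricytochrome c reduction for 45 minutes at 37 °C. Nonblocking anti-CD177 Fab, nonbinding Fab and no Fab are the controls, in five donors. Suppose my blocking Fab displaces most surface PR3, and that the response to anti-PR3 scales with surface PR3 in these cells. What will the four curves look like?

Anti-PR3 IgG triggers the burst by binding surface PR3, much of it presented by CD177, and engaging Fcγ receptors. Could the Fabs themselves activate the cells? That would generally require crosslinking or Fc engagement, and your monovalent preparation has been cleared of intact IgG, Fc and aggregates. The nonblocking Fab would also reveal any effect of simply occupying CD177.

Expect the no-Fab, nonbinding and nonblocking curves to nearly overlap, rising after a short lag and then tending to level off. The blocking Fab curve should climb more slowly and finish substantially lower, with residual PR3 supporting a small response. Amplitudes will vary between donors, so compare the curves within each donor.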